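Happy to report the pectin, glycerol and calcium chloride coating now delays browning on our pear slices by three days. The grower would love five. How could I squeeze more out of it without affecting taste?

My best bet is to add an antibrowning agent, since your coating mainly slows oxygen entry and does little to the browning chemistry itself. Try 1% calcium ascorbate, which reverses the first step of browning and has very little taste. Put it in a separate calcium bath applied after the pectin, replacing some of the calcium chloride so that total calcium stays the same. That also reduces the risk of bitterness.

Ascorbate eventually gets used up, so if browning arrives suddenly on day four, raise it to 2%. If that falls short, N-acetylcysteine at about 0.5% works well on pears, but check that it is permitted in your market and taste for sulphur notes. Citric acid at 0.2 to 0.5% is easier to source, though it adds tartness.

Handling can buy time too. Use firm, slightly underripe fruit and a very sharp blade, coat immediately, drain well and store in lidded packs at 1 to 4 °C. Avoid simply thickening the coating, as oxygen-starved pears develop fermented flavours.

For the next run, compare your current coating with 1% and 2% ascorbate, spreading slices from each pear across all three because individual fruit vary so much. Photograph them daily under fixed lighting, and check microbial counts at the target shelf life before a blind tasting, since slices can look fresh after they have begun to spoil.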